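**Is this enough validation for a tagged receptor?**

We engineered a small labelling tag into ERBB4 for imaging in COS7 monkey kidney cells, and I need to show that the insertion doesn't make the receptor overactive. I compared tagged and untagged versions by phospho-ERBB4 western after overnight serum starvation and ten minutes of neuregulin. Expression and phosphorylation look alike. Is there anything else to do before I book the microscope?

**Accepted answer**

Yes, repeat the comparison after several days of deprivation. One night of starvation and a quick dose of ligand can hide an activating change in ERBB4, so a harmless tag and a troublesome one could both produce your blot.

Set up tagged receptor, untagged wild type, empty vector and the activating variant S303F. First withdraw serum from wild type and S303F, and harvest on successive days to see when they clearly diverge. For COS7, plan on roughly four days, although support for that figure is thin. Confirm that expression lasts that long.

Next, take all four cultures to your chosen day, with and without 50 ng/mL neuregulin-1β throughout. For each medium, calculate:

(tagged phospho/total) ÷ (untagged phospho/total)

Show the totals too, since deprivation can alter receptor abundance, and follow growth in matching wells. A value consistently above one suggests that your tag activates the receptor. If S303F doesn't stand out, the run cannot clear your construct. If it does and your construct stays level with wild type, confirm in another cell model, because activation often depends on the host.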